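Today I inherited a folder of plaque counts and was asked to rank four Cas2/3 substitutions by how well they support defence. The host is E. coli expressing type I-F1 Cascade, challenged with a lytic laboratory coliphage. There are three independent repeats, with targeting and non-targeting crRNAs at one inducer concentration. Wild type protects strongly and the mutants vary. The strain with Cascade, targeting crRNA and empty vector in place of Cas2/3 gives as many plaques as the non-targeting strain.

Do these counts depend on the protein I am ranking? With M13, type I-F1 Cascade can suppress plaques by itself, which lets inactive Cas2/3 pass for wild type. In that situation I would need to transform in a multicopy target plasmid and look for interference beyond Cascade's own partial effect.

Here, though, the empty-vector strain has everything needed for binding and is fully susceptible. Protection therefore requires Cas2/3 with this phage, spacer and induction level. The plaques answer the question, and I can analyse them in the ordinary way.

I will calculate each titre as plaques divided by the product of volume plated and dilution. Efficiency of plating is then the titre on the targeting strain divided by the titre on its non-targeting partner. I will work this out within each repeat, take logs, and plot the mean and spread beside wild type and empty vector.

Lower efficiency means better defence. Mutants that differ by no more than the scatter will share a rank. I can send the table this afternoon.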